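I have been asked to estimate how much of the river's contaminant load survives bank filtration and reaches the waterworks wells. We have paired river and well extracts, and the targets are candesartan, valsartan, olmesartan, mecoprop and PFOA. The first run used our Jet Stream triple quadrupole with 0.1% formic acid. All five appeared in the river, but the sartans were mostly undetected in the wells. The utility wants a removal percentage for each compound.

Those nondetects only put a lower bound on removal, so my answer depends on sensitivity. Formic acid looks sensible for [M+H]+ ions, yet on this source it can forfeit about nine tenths of the available sartan signal. With 1 mM ammonium fluoride, I should plan for roughly tenfold more from most of them. Mecoprop and PFOA, in negative mode, should shift by only tens of percent, so the sartans decide the additive.

That estimate has a narrow basis, and I will check it here. I will make replicate 2 µL injections at 5 ng/mL with each additive, staying low so that saturation cannot hide the gain. I need a thorough flush between eluents and wide windows, since retention will move. Each gain is the mean fluoride area divided by the mean formic acid area.

Then I will find where each weaker transition reaches a signal-to-noise ratio of 10, check matrix effects, and rerun the extracts. Only then will I calculate apparent removal as 100 × (1 − well concentration / river concentration), reporting remaining nondetects as bounds.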